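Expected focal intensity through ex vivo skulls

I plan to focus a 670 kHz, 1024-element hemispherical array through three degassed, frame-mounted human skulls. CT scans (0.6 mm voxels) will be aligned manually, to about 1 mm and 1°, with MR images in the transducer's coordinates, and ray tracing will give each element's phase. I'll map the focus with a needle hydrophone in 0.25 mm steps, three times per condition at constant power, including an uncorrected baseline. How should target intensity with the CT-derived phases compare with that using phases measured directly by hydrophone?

Sound leaving each element crosses the water with little loss. At the skull, some reflects, some converts to shear waves, and some is scattered or absorbed. These losses are large, but at fixed element amplitudes they are essentially the same under both corrections and cancel from the comparison.

The surviving waves then add at the target. Hydrophone-derived phases align them as they actually arrive, giving the practical maximum. Ray tracing relies on sound speeds inferred from CT and simplifies the internal structure of bone, so its errors divert energy into sidelobes and a diffuse background. For random errors, the retained intensity is approximately exp(−σ²), where σ is the phase error in radians. Plausible errors of 0.5–0.8 radians leave roughly 80–50%.

Misregistration could divert more. However, at 670 kHz a millimetre of bone thickness error costs roughly 1.2 radians, and sliding a smoothly varying skull by 1–2 mm usually changes the thickness along a ray by much less than that. A modest loss and a small focal shift are likely.

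Finally, the needle responds less to steeply arriving waves, leaving some of the peripheral contribution out of the reading. This affects absolute intensity but weights both corrections similarly. The 0.25 mm steps adequately sample a field with a 2.2 mm wavelength.

CT-derived phases should therefore give roughly 50–80% of the hydrophone-corrected target intensity, or 70–90% of the pressure, varying between skulls and clearly exceeding the uncorrected baseline. The mapped peak may be slightly higher than the target value because of the focal shift.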